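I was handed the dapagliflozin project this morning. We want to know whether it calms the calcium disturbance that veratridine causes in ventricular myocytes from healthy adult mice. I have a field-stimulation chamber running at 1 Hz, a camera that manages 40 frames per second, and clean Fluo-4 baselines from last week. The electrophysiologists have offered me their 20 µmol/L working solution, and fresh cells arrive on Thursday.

My cells will be beating with no pipette attached, so nothing fixes their voltage or dialyzes their sodium. A few channels left open can add sodium on every beat, and the exchanger should turn that into calcium loading. The offered solution would probably cause irreversible hypercontracture.

I'll dilute it a thousandfold, to 20 nmol/L, and expect extra transients within minutes. That number has little evidence behind it, so Thursday is for titration. I'll go lower if cells progressively shorten and slightly higher if they stay regular, until extra events persist in cells that last the whole run.

Then I'll take cells with quiet baselines through veratridine, veratridine with dapagliflozin, and veratridine again, allowing three minutes each. I'll film the closing 50 seconds without gaps and count peaks that miss the logged stimuli. Suppression is one minus the ratio of mean counts with and without dapagliflozin.

I want to see events come back on washout and fall with 5 µmol/L tetrodotoxin. I also need drug-only cells. Even a convincing rescue won't establish selective late current block.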